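To distinguish silenced synapses from working ones, neuroscientists express a fluorescent marker together with tetanus toxin, which blocks transmitter release. Traces of this enzyme suffice, however, while traces of marker are invisible. Some silenced terminals consequently land in the "working" group.

The general difficulty is that failing a test for one category is taken as proof of belonging to the other.

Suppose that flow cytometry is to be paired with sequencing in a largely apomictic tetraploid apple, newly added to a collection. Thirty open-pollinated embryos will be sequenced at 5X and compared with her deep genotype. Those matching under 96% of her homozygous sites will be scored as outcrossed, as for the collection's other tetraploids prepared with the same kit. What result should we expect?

Outcrossing, like synaptic activity above, is being inferred from a missed threshold. The match score is the marker, and a clone with many background mismatches is the silent terminal that stays dark. If this tree behaves like most apples, most embryos should pass. If her background is high, all thirty could fail, and sequencing would declare her sexual while cytometry indicated apomixis.

Nothing in the plan tells us which will happen. Some apple genotypes mismatch even their own DNA enough to imitate a pollen parent's contribution, and matching ploidy, coverage and kit does not exclude this. Its cause and prevalence are unknown.

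To obtain a usable expectation, carry one to three replicates of her DNA through library preparation with the embryos, at 5X. If they agree with the collection's controls, retain 96%. If they fall well short, derive her cutoff separately, and do not read foreign alleles into embryos that score like those replicates.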